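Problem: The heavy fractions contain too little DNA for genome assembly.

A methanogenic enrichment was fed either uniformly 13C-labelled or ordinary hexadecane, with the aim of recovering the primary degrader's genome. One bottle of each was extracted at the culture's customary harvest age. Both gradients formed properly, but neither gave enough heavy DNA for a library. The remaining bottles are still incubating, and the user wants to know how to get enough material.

Leave the remaining labelled bottles until their own methane shows that they have reached your target conversion. Calculate this as blank-corrected moles of methane divided by 12.25 times the moles of hexadecane added. Cultures can consume fully labelled hexadecane many weeks late, despite the small ordinary isotope effect, so the customary date may precede most labelling. The delay is not certain, so check the headspaces now, and allow up to twice the usual incubation. Harvest controls whenever they reach the same conversion, and use that comparison to choose genomes.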